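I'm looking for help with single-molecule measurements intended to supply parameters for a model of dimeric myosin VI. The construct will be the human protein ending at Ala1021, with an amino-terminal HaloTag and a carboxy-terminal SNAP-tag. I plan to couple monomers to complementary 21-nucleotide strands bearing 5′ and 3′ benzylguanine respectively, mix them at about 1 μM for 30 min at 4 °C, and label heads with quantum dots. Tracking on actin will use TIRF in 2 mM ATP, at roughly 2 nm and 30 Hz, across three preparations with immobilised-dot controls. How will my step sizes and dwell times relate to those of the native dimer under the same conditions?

The main question is whether the artificial junction changes how the heads reach and pull on each other. A 21-base-pair duplex is about 7 nm long, but the strands are antiparallel, so your 5′ and 3′ benzylguanines sit at the same end. The tails are therefore separated only by two SNAP-tags and short linkers. Ending at Ala1021 retains the lever arm and proximal and medial tail, so this adds a few nanometres beyond an already flexible region. Disrupting coordination would require enough slack to relieve strain across a roughly 36 nm span, which seems unlikely.

Along the way, uncoupled protein and protein paired with free oligonucleotide remain monomeric. These cost yield but do not walk processively, while assembled duplexes should survive dilution for much longer than a run. Quantum dots could collect several motors, but labelling with dots in excess makes that uncommon.

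At detection, the briefest dwells will be lost. However, ADP release limits stepping to roughly 3 to 6 per second, so a labelled head typically stays put for ten or more frames, and few events should be missed.

I would expect step sizes and dwell times close to those of the active native dimer. With one head tracked, look for a broad distribution with large steps of roughly 70 nm, shorter ones around 35 to 45 nm and occasional backsteps. Dwells should be roughly 0.3 to 0.6 s per labelled head. For alternating hand-over-hand steps, halve both the head displacement and its mean dwell to obtain whole-motor parameters.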